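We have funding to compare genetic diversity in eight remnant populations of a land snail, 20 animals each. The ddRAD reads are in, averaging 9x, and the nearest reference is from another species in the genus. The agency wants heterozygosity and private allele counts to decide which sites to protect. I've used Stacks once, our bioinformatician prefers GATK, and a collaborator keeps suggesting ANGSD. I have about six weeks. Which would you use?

I'd use ANGSD. At 9x on average, many genotypes will rest on a few reads, and hard calls will miss heterozygotes, making poorly sequenced populations look less diverse. Genotype likelihoods carry that uncertainty through.

1. In week one, clean the reads with process_radtags and map a few animals per population with BWA-MEM. Snail congeners can be very divergent, so if mapping is poor (under roughly 70%) or uneven among populations, build loci de novo in Stacks, testing M from 2 to 6, and map to their consensus sequences.

2. In week two, drop animals below about 3x and build one shared site list. Start with base quality 20, mapping quality 30 and data in 80% of each population. Remove loci with extreme depth or excess heterozygosity as likely paralogs. Skip ordinary duplicate removal, because ddRAD reads share start positions.

3. In week three, estimate each animal's heterozygosity with -doSaf and realSFS. Keep invariant sites and apply no minor allele frequency filter.

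4. In week four, identify SNPs jointly (-SNP_pval 1e-6) and estimate population frequencies with the same major and minor alleles throughout. Count private alleles in equal-sized samples, then check whether the ranking holds without singletons.

5. Keep the last fortnight for bootstrapping over loci and writing. Plot heterozygosity against depth, and if they track each other, downsample and rerun.

Stacks alone is a good fallback if ANGSD stalls, especially if retained loci have 10x or more, and it reports both statistics directly. GATK would be attractive with deeper coverage and a reference from your own species.

Give the agency intervals and pairwise FST too, since a distinct population can deserve protection despite low diversity.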